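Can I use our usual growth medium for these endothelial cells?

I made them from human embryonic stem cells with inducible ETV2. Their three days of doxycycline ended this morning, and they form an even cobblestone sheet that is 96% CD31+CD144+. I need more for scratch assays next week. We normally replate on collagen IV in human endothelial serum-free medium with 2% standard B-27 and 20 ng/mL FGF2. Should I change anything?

Best answer: Go ahead with your usual medium, replating at about 30,000 cells/cm². Standard B-27 contains insulin, which can lower purity while ETV2 is converting stem cells. That is a reason to run the three induction days on a nearly confluent layer in plain DMEM/F12 with doxycycline alone. Your cells have finished that stage and have converted, so insulin is acceptable, and now is the time to build up numbers. Experience with these media differs between labs, so repeat the CD31/CD144 stain on a spare well before your assays.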